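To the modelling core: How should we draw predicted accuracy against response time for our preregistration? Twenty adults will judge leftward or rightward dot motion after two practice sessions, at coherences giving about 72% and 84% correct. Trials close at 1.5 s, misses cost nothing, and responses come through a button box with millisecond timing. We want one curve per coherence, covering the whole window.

Reply: Timing jitter might blur such curves, but your button box is far too precise for that to matter. I would think instead about the time limit, which your participants will have learned. A limit that people can anticipate may change their decisions well before it arrives, probably because they settle for less evidence as it nears. Your slowest responses could therefore rest on almost no net motion evidence. A fixed-bound diffusion model with drift variability, simply cut off at 1.5 s, would have them levelling off above chance, and could put your endpoint about 20 percentage points too high.

This can happen even when misses cost nothing. Draw each curve with an early peak and a gradual decline to roughly 50% at 1.5 s, with the easier condition falling further, and predict omissions of around 1% or less. Results differ between labs, so preregister a check too. Count omissions per person and coherence, fit single-trial accuracy with a two-segment logistic curve, and report the group confidence interval for its value at 1.5 s. Look for a steep decline, a near-chance endpoint and rare omissions together.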